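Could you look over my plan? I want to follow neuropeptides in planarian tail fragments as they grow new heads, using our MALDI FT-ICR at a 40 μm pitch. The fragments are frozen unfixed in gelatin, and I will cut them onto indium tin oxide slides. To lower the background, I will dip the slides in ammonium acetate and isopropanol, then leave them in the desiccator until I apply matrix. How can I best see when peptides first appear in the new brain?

Your unfixed, regenerating tissue enters the desiccator wet. Evaporation can crack it, probably through capillary stress, enough to distort 40 μm maps. Nitrogen does the same. Instead, move slides straight from isopropanol into a critical point dryer, keeping them submerged. Replace the solvent with liquid CO₂, hold above 1200 psi and 31 °C for 4 min, and vent slowly while warm. No liquid surface retreats through the tissue, so cracking is minimized and peptides stay localized. The evidence is qualitative, so compare photographs taken before rinsing and after drying.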